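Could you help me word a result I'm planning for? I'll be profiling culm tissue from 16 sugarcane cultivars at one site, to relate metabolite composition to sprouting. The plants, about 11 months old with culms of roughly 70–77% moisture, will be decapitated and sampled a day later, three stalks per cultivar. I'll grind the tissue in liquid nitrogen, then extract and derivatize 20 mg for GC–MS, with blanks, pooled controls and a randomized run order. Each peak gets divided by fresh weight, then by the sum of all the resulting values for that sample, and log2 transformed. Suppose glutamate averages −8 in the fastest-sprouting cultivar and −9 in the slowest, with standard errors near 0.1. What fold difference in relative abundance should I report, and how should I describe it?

The difference is one log2 unit, which is a twofold ratio. Back-transformed, glutamate makes up about 0.39% of the summed signal in the fastest cultivar and 0.20% in the slowest, as geometric means.

The spread in moisture might seem to matter, since you divide by fresh weight. However, every peak in a sample is divided by the same weight, so it cancels when you divide by their sum. Water content therefore drops out of the calculation. What remains is glutamate's share of the total measured signal, which is the relative abundance you are asking about, and it should be named that way instead of as a concentration per gram.

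Standard errors near 0.1 give a standard error of about 0.14 for the difference. With three stalks per cultivar, and so about four degrees of freedom, the 95% interval is roughly 0.6 to 1.4 log2 units, or 1.5- to 2.6-fold. This comparison describes two cultivars, while the broader relationship with sprouting will come from all 16.

I would write: "One day after decapitation, the relative abundance of glutamate in culm tissue, expressed as a fraction of total GC–MS signal, was approximately twofold higher in the fastest-sprouting cultivar than in the slowest (log2 difference 1.0; approximate 95% CI 1.5- to 2.6-fold; three stalks per cultivar)."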